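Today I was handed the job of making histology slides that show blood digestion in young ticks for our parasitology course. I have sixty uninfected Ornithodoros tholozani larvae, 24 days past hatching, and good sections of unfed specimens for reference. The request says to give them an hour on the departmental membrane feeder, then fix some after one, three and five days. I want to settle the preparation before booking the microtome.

Everything depends on there being blood in those guts. These larvae do not readily feed across a membrane, apparently because they are too small to attach, so following the request could leave me sectioning empty ticks. I will let them engorge by lying in blood overnight instead.

Their age fits the 14–32 day range. Each conical 1.5 mL tube will get five larvae and 100 µL of heparinized bovine blood, collected within the week and PCR-negative for Borrelia, before going into a 35°C bath. In the morning I will remove the blood, wash three times with phosphate-buffered saline, and dry them on tissue. Only engorged larvae enter the series, housed separately in ventilated tubes in the dark at 25°C and 80% relative humidity.

I will not know exactly when each one drank, so my labels should give time since removal. Nobody has pinned down the best immersion length either. I will run a few timed tubes first, count the fed and the dead, and let some moult to check that development continues.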